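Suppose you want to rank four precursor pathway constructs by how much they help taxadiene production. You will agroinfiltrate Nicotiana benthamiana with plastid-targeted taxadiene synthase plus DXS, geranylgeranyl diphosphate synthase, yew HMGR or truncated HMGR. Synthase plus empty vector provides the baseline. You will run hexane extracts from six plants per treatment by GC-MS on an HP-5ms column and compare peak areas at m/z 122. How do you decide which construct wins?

Before you rank anything, infiltrate each booster without the synthase. HMGR, especially when truncated, raises a host compound that almost coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Your integration would count it as product, and all six plants would repeat the error. So collect full scans, and look just ahead of taxadiene for the host compound's extra ions at 218, 203, 175 and 147. Where they appear, first try another oven program or column. Rank those constructs only once the peaks are resolved, and otherwise call their effect undetermined.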